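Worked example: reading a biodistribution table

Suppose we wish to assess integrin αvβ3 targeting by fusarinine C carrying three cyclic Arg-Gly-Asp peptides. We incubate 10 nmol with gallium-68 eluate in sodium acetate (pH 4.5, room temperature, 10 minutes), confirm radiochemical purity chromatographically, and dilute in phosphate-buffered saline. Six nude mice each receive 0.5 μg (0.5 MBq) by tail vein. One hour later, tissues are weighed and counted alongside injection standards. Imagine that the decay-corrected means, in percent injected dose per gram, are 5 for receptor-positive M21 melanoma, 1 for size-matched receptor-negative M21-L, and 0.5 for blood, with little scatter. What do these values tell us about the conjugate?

A gamma counter sees only gallium, so I am relying on metal and peptide staying together. Radiometal biodistribution works well with stable chelates of protease-resistant ligands, and I need to ask whether this conjugate qualifies.

Could transferrin take the gallium? Fusarinine C is a cyclic siderophore whose three hydroxamates bind ferric iron very tightly, and gallium(III) fits that site closely. Easy labelling at room temperature does not imply easy release. The ring contains esters that could hydrolyse, but metal binding helps protect them, and cyclic RGD peptides resist proteases, so I expect little breakdown within an hour. The numbers agree: transferrin-bound gallium lingers in blood, yet only about 1% of the dose remains there, assuming roughly 2 mL. Released gallium would also not explain a fivefold preference between matched tumours.

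Differences in blood content or leakiness seem too small as well, since M21 holds ten times the blood concentration and M21-L is its closely related, size-matched control.

I read the values as showing αvβ3-dependent targeting with good blood clearance at one hour. The positive-to-negative tumour ratio is 5, the tumour-to-blood ratio is 10, and roughly four of the five percentage points in M21 are attributable to the receptor.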